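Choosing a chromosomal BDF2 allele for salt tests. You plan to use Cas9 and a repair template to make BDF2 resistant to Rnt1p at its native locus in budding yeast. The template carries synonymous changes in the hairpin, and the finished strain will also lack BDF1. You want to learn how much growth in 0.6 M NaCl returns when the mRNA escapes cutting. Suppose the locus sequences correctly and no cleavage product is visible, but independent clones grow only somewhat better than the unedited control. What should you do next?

Suspect the allele before concluding that cleavage matters little. The synonymous BDF2 hairpin edit creates a 3′ splice site that yeast uses, and it gives weaker rescue in this medium than a small deletion. Neither a correct DNA sequence nor a clean cleavage assay reveals that splicing event, and picking more clones will only reproduce the same edit.

1. Design a new repair template that removes four codons at the hairpin tip and preserves the reading frame. This is the main fix. Leave the upstream 5′ splice site intact.

2. Introduce it at the native locus, sequence the region, and check for the cleavage product as before.

3. In the background lacking BDF1, grow the unedited, synonymous and deletion strains side by side from equal starting densities, with and without 0.6 M NaCl. Score them before the slower strains catch up. Expect partial rescue from the substitution and substantial rescue from the deletion.

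4. To examine your original allele, look through the edit and its flanks for a new 3′ splice site motif just after a pyrimidine-rich tract. You can find new junctions by running RT-PCR from upstream of the 5′ splice site to beyond the edit and sequencing the products. Include RNA from the unedited strain, because BDF2 is also spliced natively.

5. Avoid repairing the original strain by disabling its 5′ splice site. Rescue rises to about the deletion's level, but you have then blocked spliceosome-mediated decay as well, and the strain no longer tests cleavage alone.

The weak rescue probably arises because the new site directs additional transcripts into decay. A change in the stability or activity of the shortened protein might also account for the deletion's advantage, so present the mechanism as likely. Freeze the deletion strain as your cleavage-resistant stock for work in 0.6 M NaCl.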